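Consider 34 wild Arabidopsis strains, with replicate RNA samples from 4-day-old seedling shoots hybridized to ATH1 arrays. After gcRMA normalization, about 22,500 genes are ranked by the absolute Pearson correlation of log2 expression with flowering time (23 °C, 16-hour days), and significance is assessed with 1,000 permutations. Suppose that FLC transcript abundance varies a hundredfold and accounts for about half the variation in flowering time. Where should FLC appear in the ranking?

I start by converting half the variance into a correlation, which gives about 0.71. The array responds to labelled RNA binding short probes, so I need to ask whether it preserves that relationship. Sequence differences among wild strains can weaken hybridization, and background can obscure the lowest expressers. But gcRMA summarizes multiple probes robustly, and a hundredfold range spans about 6.6 log2 units. Mismatches at a few probes or compression at the bottom are unlikely to erase that much signal.

Could the scale or a few extreme strains decide the rank? On a linear scale, the highest expressers could dominate, but taking logs greatly reduces their leverage. Very late strains could still shift Pearson's coefficient, and the stated half might not carry over exactly between scales. To bury FLC among hundreds of genes, though, its correlation would have to fall to roughly 0.4, which seems an unlikely loss with such a broad expression range.

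Then I ask what I would see if no transcript were related to flowering. With 34 strains, chance correlations have a standard deviation of about 0.17, and the largest among 22,500 genes would be roughly 0.65. A correlation of 0.71 has a two-sided P of about three in a million, so I would expect only around 0.07 unrelated genes to match it. Shared ancestry could lift some genes higher, and FLC targets such as SOC1 could be real competitors, but these should amount to a handful. Four-day-old seedlings are also too young for flowering itself to have generated many correlated transcripts.

I expect FLC at or very near the top, quite plausibly first, with a positive correlation of about 0.7. It should be about as extreme as 1,000 permutations can resolve for a single gene, although significance after strict genome-wide correction could be borderline.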